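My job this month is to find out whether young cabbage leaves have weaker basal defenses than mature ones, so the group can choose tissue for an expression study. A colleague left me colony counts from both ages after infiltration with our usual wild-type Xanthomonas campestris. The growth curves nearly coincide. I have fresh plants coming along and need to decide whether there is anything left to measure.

Those curves tell me how well this strain grows. If that were our question, I'd stop. But a virulent pathogen may disable the very defenses I want to compare. In Arabidopsis, Pseudomonas DC3000 can grow equally at both leaf ages while its coronatine-deficient mutant does better in young leaves, probably because coronatine suppresses salicylic acid defenses.

Our Xanthomonas doesn't rely on coronatine, so my equivalent is an existing attenuated strain, such as a type III secretion mutant. I'll infiltrate it and its parent separately, take both ages from the same plants, and confirm that initial counts agree. At harvest, I'll subtract mature from young mean log₁₀ CFU/cm² for each strain, calculate confidence intervals, and test the age × strain interaction.

A young-leaf excess seen only with the mutant would suggest that wild type overwhelms extra resistance in mature leaves. Tight intervals around zero for both would make similar resistance more believable.

I mustn't assume masking occurs. Even the Arabidopsis evidence is mixed, and virulent Xanthomonas can show age effects in cotton. A small cabbage pilot will check this and set my harvest time and replication.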